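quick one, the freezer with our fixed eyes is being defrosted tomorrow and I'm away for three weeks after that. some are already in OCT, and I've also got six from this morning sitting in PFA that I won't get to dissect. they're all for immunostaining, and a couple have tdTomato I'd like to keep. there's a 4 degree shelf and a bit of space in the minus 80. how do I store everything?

Put the OCT blocks in the minus 80, and move today's six into PBS with azide at 4°C. The main thing is to get them out of PFA today, as three weeks in it can mask epitopes and dull tdTomato.

1. Once the six have had their usual fixation, or now if they're past it, wash them three times for 10 minutes in PBS. They can stay whole.
2. Transfer them to full, tightly capped tubes of PBS with 0.02 to 0.05% sodium azide. Wrap in foil and keep them away from the back of the fridge, where they could freeze. Without azide, use sterile PBS and tubes.
3. Wrap the OCT blocks in foil and seal them in labeled bags so they don't dry out. Move them today, on dry ice, along with any other frozen eyes. Any stored in liquid glycol cryoprotectant are best moved to another minus 20.
4. Label the box with your name and return date so nobody clears it out.

Native tdTomato generally keeps well for three weeks cold and dark, and anti-RFP will recover a weak signal. Just avoid methanol or ethanol.

When you're back, dissect as usual for flat mounts, or sink them in 30% sucrose before embedding. Don't freeze the six straight from PBS, because ice crystals will wreck the morphology.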